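A brain imager would naturally assume that two smoothing filters of equal width smooth equally. However, one confined by anatomical boundaries pools fewer voxels. Where the accuracy measure punishes smoothing, that filter can look superior merely because it is weaker.

Fitting dopamine transporter scans to one template seems to dispose of head size, too. Yet it leaves small heads with an oversized target region, whose brightest voxels then overstate binding. Both standardisations leave behind a difference that feeds the score.

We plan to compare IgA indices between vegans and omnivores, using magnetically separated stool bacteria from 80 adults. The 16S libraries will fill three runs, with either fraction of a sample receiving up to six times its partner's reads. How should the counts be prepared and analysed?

Rarefying is our equivalent of matching widths or templates, and the leftover is each pair's original inequality. Rare taxa may seem enriched in the deeper fraction, though that direction is unconfirmed, creating or concealing a dietary effect. Because raw depth imbalance can reach the IgA index even through equal rarefaction, handle it explicitly.

1. Store log2(IgA+ reads / IgA− reads), then rarefy to 5,000 reads and calculate indices.
2. Test this imbalance and run by PERMANOVA, then test diet after both, permuting within runs.
3. Fit index ~ diet + imbalance + run + age + sex, controlling the false discovery rate, and report unadjusted results too.
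4. If the diets barely overlap in imbalance, resequence or report the comparison as confounded.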